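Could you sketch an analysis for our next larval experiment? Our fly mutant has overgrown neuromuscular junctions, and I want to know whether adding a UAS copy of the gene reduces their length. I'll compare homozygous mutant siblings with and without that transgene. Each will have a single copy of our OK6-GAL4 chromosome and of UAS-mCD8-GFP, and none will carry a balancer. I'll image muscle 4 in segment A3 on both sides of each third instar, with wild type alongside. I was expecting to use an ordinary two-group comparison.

A length measured in a GAL4 rescue animal reflects everything it inherited, including the driver chromosome, which can modify a mutant phenotype in its own right. That causes trouble when the reference mutants have no driver, because worsening by the driver and improvement by the transgene are then folded into one number. Your siblings share a single copy of the same OK6-GAL4 chromosome and reporter. Their difference therefore measures the effect of adding the transgene, and your ordinary comparison is the correct one.

First, rear the larvae under the same uncrowded conditions and pick them at the same stage. Process all three genotypes in each dissection session.

Second, use the same staining and microscope settings throughout. Hide the genotypes from whoever traces the junctions, and apply one rule for where each branch begins and ends.

Third, sum the branch lengths at each junction and average the left and right sides. This gives one value per animal, so your sample size is the number of larvae.

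Fourth, take the mean for mutants without the transgene, D, and subtract the mean for mutants with it, R. Give D − R with a 95% confidence interval, using Welch's method so that the groups need not have equal variances.

Fifth, use the wild-type mean, W, to put that reduction on a scale. The quantity (D − R)/(D − W) is the proportion of the excess length in your control mutants that the transgene removes.

Finally, display every animal's value, and state the complete genotypes so that readers can see what the siblings have in common.

Set up the crosses you have planned. An interval entirely above zero will let you report that the transgene reduces junction overgrowth in these larvae by the amount you estimated.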